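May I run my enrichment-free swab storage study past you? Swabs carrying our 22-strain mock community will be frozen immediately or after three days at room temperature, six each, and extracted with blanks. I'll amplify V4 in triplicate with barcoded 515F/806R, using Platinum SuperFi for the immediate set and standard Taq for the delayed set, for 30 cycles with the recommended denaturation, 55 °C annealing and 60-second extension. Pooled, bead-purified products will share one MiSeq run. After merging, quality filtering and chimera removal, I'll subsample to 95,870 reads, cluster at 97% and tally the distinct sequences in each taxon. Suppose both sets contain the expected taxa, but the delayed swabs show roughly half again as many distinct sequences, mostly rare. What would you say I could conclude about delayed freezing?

A tally of distinct sequences counts every real variant plus every copying or sequencing error that survives filtering. With 22 strains, you should have only a few dozen true V4 sequences, allowing for differences between rRNA operons. At nearly 96,000 reads, almost all the distinct sequences will be errors, so the tally mostly measures how faithfully the DNA was copied and read.

That makes me look at the enzymes. SuperFi proofreads, whereas Taq makes very roughly one error per 10,000 to 50,000 bases copied. Over about 250 bases and perhaps 20 effective doublings, something like 10 to 40% of Taq products would carry an error, against under 1% with SuperFi. Sequencing errors add a shared background, but the extra PCR errors fall entirely on your delayed set, and they could easily supply half again as many rare sequences.

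Would the processing remove them? A polymerase error is read as a perfectly good base, so it passes quality filtering, and it isn't a chimera. Clustering at 97% puts most of these variants with their parent, but counting distinct sequences within each taxon brings them straight back. Triplicates, blanks and equal read depth don't correct the difference either.

Could storage do the same thing? Three days might let some strains grow and others decay, shifting their proportions, but it wouldn't generate appreciable new 16S diversity in a defined community.

So you can conclude that the expected taxa remained detectable after three days, but you can't attribute the extra sequences to delayed freezing. Taq is the likely cause. Even abundance shifts would be ambiguous, since the enzymes have different amplification biases. Use SuperFi for all twelve extracts, reamplifying if you've already started, then denoise and compare the relative abundances of the 22 strains.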